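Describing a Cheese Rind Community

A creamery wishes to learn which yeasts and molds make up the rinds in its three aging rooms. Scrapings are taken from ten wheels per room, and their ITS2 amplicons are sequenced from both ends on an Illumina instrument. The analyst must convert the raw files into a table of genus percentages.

A mold can cover a wheel yet be absent from the table. Quality scores sometimes collapse mid-read in just one taxon, whose pairs DADA2 then rejects or cannot join. Allowing more expected errors rarely helps, since the faulty ends still disagree.

The remedy is to remove those ends first. Pass all primer-free, adapter-free pairs through Trimmomatic using SLIDINGWINDOW:5:20, and begin filtering afterward, keeping lengths variable.

These settings are workable but have not been optimized. Compare tables made with and without this step against cultured isolates, and trim less if long amplicons disappear.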